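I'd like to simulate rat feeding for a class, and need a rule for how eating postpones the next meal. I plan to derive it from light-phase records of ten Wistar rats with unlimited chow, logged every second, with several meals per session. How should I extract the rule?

Be careful with a single conversion factor, because contributions you assume away end up inside it. Virologists meet this when counting founder genomes with two colour labels: presuming equal shares when they're unequal makes the count too low.

Here, "minutes per gram eaten" presumes an empty gut and no baseline wait. Both omissions inflate the factor, particularly for snacks, so your simulated rats would wait too long after big meals.

Give them a stomach. Going through the records, calculate each meal's starting contents as max(0, √(last meal-end fullness) − k × gap/2)², then add its grams. Pick the k that best predicts held-out intervals. Regress each interval on the fullness at its start, keeping the intercept, and simulate from that line plus its residual scatter.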